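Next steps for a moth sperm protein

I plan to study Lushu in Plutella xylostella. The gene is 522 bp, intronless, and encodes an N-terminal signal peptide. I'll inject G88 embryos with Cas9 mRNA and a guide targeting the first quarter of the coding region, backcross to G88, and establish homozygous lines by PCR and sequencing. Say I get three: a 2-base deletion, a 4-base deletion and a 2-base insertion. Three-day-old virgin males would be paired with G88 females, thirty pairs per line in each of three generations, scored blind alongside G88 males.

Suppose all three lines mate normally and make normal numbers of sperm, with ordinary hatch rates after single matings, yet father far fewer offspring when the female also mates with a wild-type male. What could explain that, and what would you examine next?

A single mating usually supplies far more sperm than a female needs, so a defect can stay hidden until a rival ejaculate arrives. Your mutants' sperm might reach storage less efficiently, survive there less well, or be displaced more easily. The signal peptide suggests that Lushu could act on the sperm surface or in seminal fluid.

I would consider whether the missing offspring were sired but died before being counted. That would require heavy losses among heterozygotes, which normal hatch after single matings argues against. Genotyping newly hatched larvae avoids any later survival bias. A shared off-target mutation is also possible, but it would have to persist through backcrossing in all three lines and produce this narrow phenotype, which is unlikely.

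Normal sperm totals deserve a closer look, because moths make both fertilising eupyrene sperm and anucleate apyrene sperm. Apyrene sperm usually dominate the count, so a substantial eupyrene shortage could be concealed. That would help explain your result without undermining it.

The likeliest reading is that Lushu contributes to sperm competitiveness. I would next run both mating orders with a fixed remating interval, confirm both copulations, and assign paternity by the indel, comparing against wild-type males in the same position. Poor success as first male would suggest weak retention or survival, while poor success as second male would suggest weak entry or displacement. Then count both sperm types in the bursa and spermatheca over time, measure motility and viability, and localise Lushu in males and mated females, using the knockouts as staining controls.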